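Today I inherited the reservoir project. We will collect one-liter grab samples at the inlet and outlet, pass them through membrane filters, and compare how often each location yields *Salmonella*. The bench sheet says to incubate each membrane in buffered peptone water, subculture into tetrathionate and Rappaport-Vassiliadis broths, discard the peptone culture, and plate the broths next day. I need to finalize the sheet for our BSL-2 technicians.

The word "discard" bothers me. A membrane collects the same waterborne cells a swab would, and those can grow in peptone yet go unrecovered from both selective broths. We could throw away our only evidence of a positive. If that happens more at one end of the reservoir, it also distorts my comparison.

I will add a line telling the technicians to streak a loopful of each peptone culture onto XLT-4 while inoculating the broths, then refrigerate the remainder. That plate gets the same treatment as the broth plates: incubation at 37°C, readings at 24 and 48 hours, and purification of up to three suspect colonies for agglutination.

The sheet needs three result columns. One confirmed isolate in any column makes the filter positive, while "not detected" requires three negatives. Both locations get all three routes from the first day.

I cannot promise a particular gain. Support for this is narrow, and competitors could overgrow direct plates if we use plain peptone at 37°C. I will note overgrowth and tally direct-only positives by location and month.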